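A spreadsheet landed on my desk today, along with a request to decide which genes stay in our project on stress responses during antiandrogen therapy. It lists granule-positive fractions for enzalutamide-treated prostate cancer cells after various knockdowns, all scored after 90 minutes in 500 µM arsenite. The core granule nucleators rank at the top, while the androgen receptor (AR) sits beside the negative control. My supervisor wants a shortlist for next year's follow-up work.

I can use this sheet to judge essential nucleators, but I can't drop AR on its evidence. AR's effect is lost above about 100 µM arsenite, probably because overwhelming stress makes a supporting factor unnecessary. Its knockdown also just slows assembly, so by 90 minutes the cells would have caught up even at a suitable dose. AR would rank low here whether it contributed or not.

The retest has to exploit the way enzalutamide sensitizes AR-positive cells. Around 20 µM arsenite should leave vehicle-treated cells quiet while producing granules in drug-treated ones.

I'll begin by giving control-siRNA cells 10 µM enzalutamide or vehicle for 24 hours, followed by 60 minutes at 0, 10, 20, 50 or 100 µM arsenite. My working dose will be the lowest with clear granules in the drug arm and background in the vehicle arm. Enzalutamide alone must also stay at background. If arsenite alone induces granules, I'll go lower. The midpoint of a vehicle dose curve would be too harsh, because the drug shifts the threshold down.

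Then I'll pretreat knockdown and control cells the same way and fix sister wells 30, 60 and 75 minutes into arsenite. The deciding comparison is between the two siRNA groups receiving both agents. I'm looking for fewer positive knockdown cells at the first two times and convergence around the third. If my controls run faster or slower, I'll move the schedule.

A high-dose pair will simply confirm that both groups can assemble granules. I'll blot G3BP1, YTHDF3, YB-1 and CAPRIN1 to make sure knockdown hasn't depleted them. I also need an independent siRNA, since the expected window is based on just one siRNA in one prostate line.

Last, I'll test an AR degrader and verify that the mRNA survives. Intact assembly without the protein would steer our follow-up toward the transcript.

For now, AR goes on the shortlist as unresolved. A reproducible early gap would keep it there as a factor that speeds assembly.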